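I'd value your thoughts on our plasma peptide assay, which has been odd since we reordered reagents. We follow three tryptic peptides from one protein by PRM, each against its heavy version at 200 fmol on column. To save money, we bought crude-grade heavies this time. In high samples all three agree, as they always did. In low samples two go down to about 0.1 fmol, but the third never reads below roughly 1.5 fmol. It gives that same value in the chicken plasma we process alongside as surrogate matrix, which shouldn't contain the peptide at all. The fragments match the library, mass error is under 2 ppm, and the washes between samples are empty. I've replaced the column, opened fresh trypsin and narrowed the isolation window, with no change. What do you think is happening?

Your third heavy peptide very likely contains some of its unlabelled form. Just 0.75% of a 200 fmol spike gives 1.5 fmol in every sample, including the chicken plasma. Because it is the real light peptide, its mass and fragments are correct, and neither a new column nor a narrower window can remove it. The washes are empty because they contain no heavy.

To confirm it, inject that heavy alone in clean solvent at 20 and 200 fmol, and run a chicken digest without any heavies.

- If the light signal scales with the heavy and the digest is clean, the standard is responsible. Try an unopened aliquot, if you have one, in case your working stock picked up light peptide during handling.
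- If the digest shows the peak without heavies, process a buffer blank. A peak there points to another reordered reagent or contaminated labware, while a clean blank points to the chicken plasma. Replace whichever is responsible.

The lasting fix is to reorder that one peptide at quantitative grade, or use any of the old lot you have left. Specify the unlabelled content as well as chemical purity, since HPLC purification does not separate light from heavy. Aim for a background below 20% of your quantitation limit. For 0.1 fmol, that means under 0.01% light at a 200 fmol spike, or under 0.1% at 20 fmol.

Meanwhile, cut that heavy to 5 to 10 fmol. The floor should fall to about 0.04 to 0.08 fmol, supporting a limit of roughly 0.2 to 0.4 fmol. Recalibrate, and check that the heavy peak remains precise and your high samples stay linear.

For existing low samples, report from the two good peptides. Subtracting the background is reasonable well above 1.5 fmol, but too noisy to recover values near 0.1. A heavy-only injection of each new lot will catch this before it reaches your samples.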